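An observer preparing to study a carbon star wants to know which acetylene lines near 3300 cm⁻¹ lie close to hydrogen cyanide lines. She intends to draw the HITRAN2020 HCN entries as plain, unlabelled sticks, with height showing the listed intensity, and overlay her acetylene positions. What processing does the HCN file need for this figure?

Each transition supplies a position, set by an energy difference, and an intensity. Its branch letter separately records the change in J. In HITRAN2020 that letter is wrong for about two in five fully assigned H¹²C¹⁴N lines. Upper-state joins and groupings therefore require labels restored from the parent list, matched by lower state, wavenumber and intensity.

An unlabelled stick, however, runs from (ν, 0) to (ν, S), where ν is position and S is intensity. Both are intact, and the letter appears in neither coordinate. She can plot the file as downloaded.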